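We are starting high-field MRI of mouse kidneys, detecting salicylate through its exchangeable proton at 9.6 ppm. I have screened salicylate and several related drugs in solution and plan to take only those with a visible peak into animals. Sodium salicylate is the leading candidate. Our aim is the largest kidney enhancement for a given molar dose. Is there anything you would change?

Include aspirin DL-lysine, although it fails your screen. Mice hydrolyze aspirin to salicylate within minutes, and the resulting kidney contrast can climb sooner and reach roughly three times that from sodium salicylate. With activation so quick, delivery seems to decide the outcome.

The evidence is still limited, so test both intravenously, using 100 µL of fresh 300 mM solution once tolerability is confirmed. Follow the baseline-subtracted signal for at least an hour, and choose by the peaks at 30–40 minutes, because the first few minutes will barely separate them.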